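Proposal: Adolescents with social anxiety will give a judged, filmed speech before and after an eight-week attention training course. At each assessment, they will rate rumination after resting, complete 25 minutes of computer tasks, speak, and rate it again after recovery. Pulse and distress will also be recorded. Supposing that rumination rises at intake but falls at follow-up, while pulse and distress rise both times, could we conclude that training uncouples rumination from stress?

Review: The inference treats a repeated provocation as equal to a new one. Yet one response can fade with exposure while other signs carry on. Zebrafish larvae kept in a kinase inhibitor can regain the phosphorylation that it initially blocked, possibly through feedback, while their heart defects persist.

Pulse and distress could be your lingering signs, and rumination the response that fades unaided. You would then credit training with an effect of familiarity. In healthy adults retaking the similar Trier Social Stress Test after six weeks, reliable rumination increases over early rest can all but disappear despite renewed arousal. Around a third of high ruminators may finish reliably below that baseline, though scores can drop before the stressor begins. Whether anxious adolescents behave likewise needs checking.

The proposed result would therefore establish neither a benefit nor a reversed response. Pilot two speeches without training. Keep the resting rating, add another immediately before the speech task, and examine change from both at each assessment. A fall completed during the computer tasks cannot be a reaction to speaking. To test the course, randomise participants to training or a control, and give the speech once, afterwards.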